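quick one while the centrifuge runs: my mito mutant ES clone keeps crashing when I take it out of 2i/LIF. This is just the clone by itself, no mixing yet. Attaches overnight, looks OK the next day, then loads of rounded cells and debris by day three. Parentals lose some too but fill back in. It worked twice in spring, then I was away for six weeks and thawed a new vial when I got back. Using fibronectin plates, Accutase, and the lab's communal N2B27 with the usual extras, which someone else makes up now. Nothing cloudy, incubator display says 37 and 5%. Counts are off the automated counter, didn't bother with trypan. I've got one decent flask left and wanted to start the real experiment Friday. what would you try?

I'd suspect the communal N2B27 first, since mitochondrial mutants can expose omissions that parentals tolerate. Make your own, checking for B27 with antioxidants, 0.1 mM mercaptoethanol, glutamine, 1 mM pyruvate and any uridine you used in spring (usually 50 µg/ml).

Next is seeding too few live cells, so count with trypan. Split your flask, keep some in 2i/LIF and freeze a vial. Then compare fresh and communal medium at normal and double density, alongside parentals, feeding daily. Day three should tell you which fix matters.

If the mutant crashes in everything, suspect the new vial. Test for mycoplasma, check mutation load and thaw one from the spring batch if available. Only start Friday if a condition has survived past day three.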